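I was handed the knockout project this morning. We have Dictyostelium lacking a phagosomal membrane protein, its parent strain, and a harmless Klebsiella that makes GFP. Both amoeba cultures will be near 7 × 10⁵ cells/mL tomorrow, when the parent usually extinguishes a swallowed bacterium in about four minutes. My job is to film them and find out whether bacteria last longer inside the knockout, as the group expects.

Is four minutes an awkward baseline? It would be if I were looking for an improvement, because there is hardly any time left to cut. I would then grow both lines to 2–5 × 10⁶ cells/mL to slow the parent down.

But I am looking for a delay, and lingering bacteria will stand out well against a quick parent. I'll harvest tomorrow as planned, at matching densities, film the lines side by side, and compare times from engulfment to GFP loss over independent experiments.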